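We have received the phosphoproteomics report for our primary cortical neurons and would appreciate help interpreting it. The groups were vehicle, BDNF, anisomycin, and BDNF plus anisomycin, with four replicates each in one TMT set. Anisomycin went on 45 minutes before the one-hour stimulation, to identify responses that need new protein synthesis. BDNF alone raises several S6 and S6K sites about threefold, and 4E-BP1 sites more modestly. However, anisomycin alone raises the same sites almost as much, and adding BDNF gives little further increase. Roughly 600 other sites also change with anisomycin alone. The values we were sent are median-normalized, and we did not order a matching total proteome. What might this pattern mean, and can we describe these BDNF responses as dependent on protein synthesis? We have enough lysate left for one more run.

You cannot call these responses dependent on protein synthesis. Anisomycin has already raised the sites, so BDNF probably has little room to add more. BDNF normally activates mTORC1 within minutes through TrkB, without needing new protein.

Translation inhibitors can activate mTORC1 by sparing amino acids and depleting short-lived repressors such as REDD1 and possibly the GATOR1 subunit NPRL2, though its turnover in neurons is uncertain. Anisomycin also activates p38 and JNK through ribotoxic stress, which probably explains many of the other 600 changes. Check your data for their activation sites and targets such as c-Jun and MK2.

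I would first blot a little lysate for phospho-p38, phospho-JNK, phospho-TrkB, and phospho- and total S6K. Preserved TrkB activation would show that the neurons still detect BDNF. Spend the last run on a matching total proteome if you want to publish the wider changes, although it cannot resolve dependence. Abundance changes or median normalization are unlikely to explain threefold increases here, but request the unnormalized intensities to check for a global shift.

Meanwhile, test the BDNF by anisomycin interaction at each site. Your best candidates respond to BDNF, are unaffected by anisomycin alone, and lose their response in combination.

Next time, validate these with cycloheximide, which causes less ribotoxic stress but also stops repressors being replaced, so even brief exposure can activate mTORC1. Pretreat for 10 to 15 minutes, sample at 5, 15 and 60 minutes with inhibitor-only controls, and confirm inhibition by puromycin labeling.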